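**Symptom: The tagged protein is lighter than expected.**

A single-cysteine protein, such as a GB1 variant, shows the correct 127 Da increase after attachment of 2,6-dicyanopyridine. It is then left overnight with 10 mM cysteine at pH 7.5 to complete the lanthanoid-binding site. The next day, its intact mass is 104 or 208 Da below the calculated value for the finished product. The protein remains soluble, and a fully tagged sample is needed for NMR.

**Likely cause:** This condensation requires salt and far more aminothiol than related cyanopyridine reactions. Dilute cysteine typically leaves both nitriles unreacted without salt (208 Da short), and one unreacted with salt (104 Da short).

**Remedy:** Correct both concentrations before blaming oxidation or incubating longer. Treat 50 µM conjugate with **0.5 M cysteine plus 300 mM NaCl** in 50 mM Tris-HCl and 10 mM TCEP, adjusted to pH 7.5, for 30 minutes at 25 °C. Proteins may differ in their response to salt, so remeasure the mass before changing buffer.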